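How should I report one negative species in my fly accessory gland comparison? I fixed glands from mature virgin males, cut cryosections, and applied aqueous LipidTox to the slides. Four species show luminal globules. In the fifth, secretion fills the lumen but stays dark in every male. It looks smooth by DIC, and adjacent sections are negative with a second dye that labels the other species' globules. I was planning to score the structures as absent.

Go ahead and score them as absent. A dark lumen is ambiguous when dye has been applied to an intact gland, because the wall can keep it out in some species even while their relatives stain well. Such glands have to be opened and restained before the negative counts. You applied dye to cryosections, so the secretion was already exposed at the cut face. There was no wall to cross, and puncturing more glands would add nothing.

Your other observations support the ordinary reading. The secretion is still on the slide, and the four positive species show that the globules survive your preparation and that the reagents work. The second dye makes a failure peculiar to LipidTox unlikely, while DIC reveals nothing resembling the structures you are scoring.

In the paper, write "no detectable neutral lipid structures", state that staining followed sectioning, and give the results for both dyes and DIC. Describe the smooth secretion separately. Avoid calling it lipid-free, since these observations do not exclude polar or finely dispersed lipid.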